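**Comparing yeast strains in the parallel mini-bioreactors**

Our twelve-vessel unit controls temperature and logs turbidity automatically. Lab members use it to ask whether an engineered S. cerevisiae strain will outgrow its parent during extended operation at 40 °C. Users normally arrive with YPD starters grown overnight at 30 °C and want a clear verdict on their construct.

Most people first try one run and overlay the traces. However dense the logging, that run may end before a benefit appears, which can take a day or two.

1. Give each strain five vessels, seeded from separate colonies, so that replicates are independent.
2. Start at OD600 0.1 and hold 40 °C within 0.5 °C, because small temperature differences matter near the growth limit.
3. Every 24 hours, measure OD600 and renew the culture. Retain a volume equal to 0.1 × working volume / OD600 and top up with fresh YPD. Renewal keeps cells dividing, whereas a prolonged batch simply saturates.
4. Complete seven cycles even if the early traces overlap. Evidence on the length of the delay is slim, so plot your daily endpoints and continue until both strains level off.
5. Average each vessel's endpoints over a preselected stable window, such as the closing three cycles, because its successive readings are correlated.
6. Compare those averages with a two-sided Welch's t-test. Inspect individual vessels too, since an isolated jump suggests a mutation.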